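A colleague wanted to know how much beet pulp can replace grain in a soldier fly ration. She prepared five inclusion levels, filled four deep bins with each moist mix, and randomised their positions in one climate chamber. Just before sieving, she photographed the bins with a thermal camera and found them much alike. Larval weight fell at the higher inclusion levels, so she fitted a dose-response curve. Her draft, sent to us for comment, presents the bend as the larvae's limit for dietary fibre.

The fibre limit is not yet supported. Changing the mix can change when and how strongly a bin heats itself, and randomising positions does nothing about heat that comes from the treatment. Moist, unsterilised feeds can differ by more than 20 °C partway through rearing and then converge. The camera saw only the surface, and only at the end. For now, the draft should say that earlier temperatures are unknown and that either heat or nutrition could explain the bend.

The essential addition to a rerun is a logger in the centre of every bin, recording from the moment it is filled. Each day, she should also measure pH, check the edges, note where the larvae cluster and weigh a sample. Percent growth per day is 100 × ln(later weight / earlier weight) / days elapsed. Survivors should be counted at sieving.

For each level, she should overlay temperature, pH and growth, and compare how high the peaks rise, when they come and how long they last. A repeated-measures model with bin as the unit will test the inclusion-by-time interaction. Growth that falters during or after a peak deserves attention. Hours above several thresholds are more informative than one cutoff, because lethal air temperatures do not translate into limits for a core that larvae can leave.

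Similar curves throughout would strengthen her nutritional reading. Different curves would mean the dose response describes each mix along with the environment it produced, and regression cannot be trusted to separate the two when heating tracks inclusion.

Fibre may still be the answer, as there is little direct evidence on how much self-heating alters weight. She can check by rearing each level cooled and uncooled, with ration, moisture and density fixed, and verifying that the cooled bins follow the same curve. If the decline flattens with cooling, heat is implicated.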